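Does your control remove only what you think it removes?

In one bacterial kinase, replacing tail tyrosines with phenylalanines is meant to imitate the unphosphorylated state. It can imitate the opposite state, probably because losing the tyrosine's hydroxyl group breaks a contact between subunits, just as phosphorylation would.

In simulated neural networks, scrambling connection strengths is meant to remove only what was learned. It can also deprive strongly driven cells of inhibition, probably unsettling the whole network. The ensuing collapse makes learned wiring seem more necessary than it is.

These cases share a logic: an unintended second change contributes to the result.

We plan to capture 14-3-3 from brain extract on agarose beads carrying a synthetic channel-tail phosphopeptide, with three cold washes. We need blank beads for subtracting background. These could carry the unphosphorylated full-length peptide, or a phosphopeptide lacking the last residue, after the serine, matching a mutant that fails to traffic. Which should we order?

The second candidate owes its reputation to a test with several requirements, and partial damage to two can pass for total loss of one. Binding is the intended casualty, while phosphorylation is the extra one, like the subunit contact or the inhibition. Here, though, synthesis repairs the extra damage. The supposed blank could capture 14-3-3, and we would subtract real signal.

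This apparent cellular knockout weakens the phosphopeptide only about 3- to 23-fold, leaving it tighter than a related, functional tail.

1. Order the unphosphorylated full-length peptide as the blank.
2. Treat the truncated phosphopeptide as a binder, with 3 to 25 times its parent's Kd. Pull-downs can detect even a 10 µM interaction.
3. If you use it, confirm that estimate by titrating up to 100 µM 14-3-3 gamma.
4. Before interpreting the mutant's behaviour in cells, measure its phosphorylation separately on phosphate-affinity gels, with phosphatase-treated and serine-to-alanine controls.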